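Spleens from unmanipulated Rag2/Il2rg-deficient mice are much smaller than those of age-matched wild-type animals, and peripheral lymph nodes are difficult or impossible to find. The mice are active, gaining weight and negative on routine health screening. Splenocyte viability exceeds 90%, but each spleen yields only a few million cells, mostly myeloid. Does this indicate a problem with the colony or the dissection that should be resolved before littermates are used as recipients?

No, this is the expected phenotype, and you can go ahead with the littermates. Rag2 deficiency removes mature T and B cells, and Il2rg deficiency removes NK cells and nearly all other innate lymphoid cells, leaving a small spleen with a few million mostly myeloid cells. Lymph nodes are rudimentary or absent because their development depends on IL-7 signalling in lymphoid tissue inducer cells. Viability above 90% suggests that your processing is fine.

A few things will help with the transfers:

- Plan your readouts around spleen, blood and relevant tissues such as liver or lung, because transferred lymphocytes will not reliably give you harvestable nodes.
- Report absolute donor cell counts, since even a tiny graft can look impressive as a percentage of an empty lymphocyte gate.
- Keep an untransferred littermate as a staining control, and use Fc block and a myeloid dump channel to reduce false positives. A CD45.1/CD45.2 difference makes donor cells easier to identify.
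- Budget for only two or three flow panels per spleen, and keep washes to a minimum to limit losses.

Continue your usual barrier housing and health screening, as these mice remain very susceptible to infection however well they look.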